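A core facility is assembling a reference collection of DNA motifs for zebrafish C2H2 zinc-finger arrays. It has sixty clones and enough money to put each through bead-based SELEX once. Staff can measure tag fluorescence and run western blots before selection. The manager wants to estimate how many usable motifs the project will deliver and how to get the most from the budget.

Produce the arrays in wheat germ extract. A motif appears only when captured protein retains particular sequences through repeated washes. Fluorescence reports on the tag and a blot on size, so neither establishes that ability, and a native host does not guarantee it. Expected motifs therefore equal clones multiplied by the source's success probability. Borrowing rough values for human arrays gives 60 × 1/2 = 30 for wheat germ, 60 × 1/6 = 10 for human lysate and 60 × 1/10 = 6 for bacterial translation. Zebrafish may differ, so first compare sources on a few matched clones, counting reproducible motifs.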